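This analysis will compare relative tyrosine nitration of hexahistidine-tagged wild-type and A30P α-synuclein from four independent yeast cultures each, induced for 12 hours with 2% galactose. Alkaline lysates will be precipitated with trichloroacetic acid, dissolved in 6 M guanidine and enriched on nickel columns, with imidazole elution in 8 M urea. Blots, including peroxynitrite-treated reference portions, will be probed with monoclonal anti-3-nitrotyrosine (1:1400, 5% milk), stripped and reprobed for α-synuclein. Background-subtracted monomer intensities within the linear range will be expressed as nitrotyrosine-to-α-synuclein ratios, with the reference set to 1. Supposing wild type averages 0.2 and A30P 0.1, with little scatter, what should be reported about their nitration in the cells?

I first wonder whether the antibody could be seeing something other than nitrated α-synuclein. Nickel does recover histidine-rich yeast proteins, but guanidine removes noncovalent partners, and a contaminant would have to comigrate with a heavily enriched monomer. To explain the difference, it would need to supply at least half the wild-type signal, consistently across four cultures. Weak binding to unmodified α-synuclein should be similar for both variants, which share all four tyrosines, so it would compress the difference. A background of 0.05, for example, would make the true contrast threefold. A dithionite-reduced portion would define that floor.

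Could the acid precipitation create nitration from nitrite? Yeast in ordinary ammonium medium should carry roughly micromolar nitrite at most, diluted further on lysis, while lysate protein supplies something like millimolar competing tyrosine. Brief, cold acid exposure should therefore modify very little, and affect both variants alike.

I also consider saturation. The bands are within the linear range, and dividing by α-synuclein corrects for unequal recovery. However, peroxynitrite decomposes within seconds near neutral pH, nitrates incompletely and diverts some protein into dimers, so a reference value of 1 does not mean complete nitration.

I would report that monomeric A30P carries about half the nitrotyrosine signal per unit protein of wild type after 12 hours, 0.1 versus 0.2 on the same reference scale, indicating lower nitration of that pool in the cells. These are relative values, not 10% and 20% of molecules nitrated.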